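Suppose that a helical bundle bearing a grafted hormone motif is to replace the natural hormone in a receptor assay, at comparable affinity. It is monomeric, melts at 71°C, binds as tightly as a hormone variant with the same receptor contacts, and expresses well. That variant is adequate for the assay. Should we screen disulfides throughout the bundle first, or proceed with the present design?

Accepting a well-folded design can be premature, because structural checks may pass while a stricter functional requirement fails. In grafted bundles, stable helices can probably hold a motif out of position. A scaffold-only disulfide joining their far ends can then improve affinity more than tenfold, beating crosslinks near the motif.

That trap requires folding to be standing in for binding, with a shortfall hidden behind it. Here binding itself already matches the natural protein making the same contacts, which is the realistic target for a graft. Less gain is expected in such a case, and the assay needs none. Proceed with the present design and omit the disulfide screen.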